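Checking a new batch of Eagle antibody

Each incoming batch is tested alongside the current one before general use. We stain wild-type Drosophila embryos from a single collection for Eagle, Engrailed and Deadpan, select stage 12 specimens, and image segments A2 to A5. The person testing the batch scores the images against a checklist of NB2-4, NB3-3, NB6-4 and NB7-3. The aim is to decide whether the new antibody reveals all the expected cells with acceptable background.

1. Use the four-cell checklist as written. It falls short in thoracic segments, where a fifth Eagle-positive neuroblast takes the expected place of NB3-3 and Msh is needed to tell them apart. Wild-type A2 to A5 lack that cell, so the usual three stains suffice.
2. Image both batches with identical settings, because a change in gain can disguise a weak antibody.
3. Find NB6-4 and NB7-3 first, since their posterior position and Engrailed expression make them good landmarks. Abdominal NB6-4 is a glioblast, so write down how you count it and apply that rule to both batches.
4. Identify the two Engrailed-negative neuroblasts by position. NB3-3 is in row three, column three, and NB2-4 is anterolateral to it. There are no other Eagle-positive candidates here.
5. Check additional Eagle-positive nuclei for size and Deadpan, because progeny can inflate the count.
6. Accept the batch if it reveals the expected cells as consistently as the current one, with comparable background. Record the lot and dilution so that others can reproduce the stain.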